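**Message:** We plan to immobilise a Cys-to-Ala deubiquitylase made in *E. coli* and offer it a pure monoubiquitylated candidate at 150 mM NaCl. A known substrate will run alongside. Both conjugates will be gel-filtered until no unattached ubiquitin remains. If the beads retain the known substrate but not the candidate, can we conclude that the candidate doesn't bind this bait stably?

**Reply:** Most people would ask about misfolded bait, but retention of the known substrate would answer that.

You are also judging by a single pass-or-fail test, which misleads when something makes true cases fail it. Drug modellers who keep only receptor models reproducing a ligand's crystal pose can likewise discard their best screening model. In cell extracts, an inactive deubiquitylase can miss a real substrate, probably because free ubiquitin has filled its active site.

That explanation needs a supply of free ubiquitin. *E. coli* makes none, your conjugates will bring none, and the dead enzyme cannot release any. Read the result in the ordinary way, and report no detectable stable binding to this bait under these conditions.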